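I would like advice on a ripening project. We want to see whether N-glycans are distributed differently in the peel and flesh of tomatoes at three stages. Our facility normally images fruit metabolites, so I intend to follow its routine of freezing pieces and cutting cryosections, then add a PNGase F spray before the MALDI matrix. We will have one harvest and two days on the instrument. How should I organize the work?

The usual approach is to cut everything frozen and add an enzyme, but that could use up your harvest without producing a map. Fresh-frozen soybean nodules give no identifiable N-glycans in this kind of imaging, whereas formalin-fixed, paraffin-embedded nodules give dozens. Findings are mixed from one lab to another, and tomato may behave differently, so try the following on spare fruit first.

1. Divide the fruit into matched pieces, and keep some frozen for cryosectioning.
2. Fix the others in 10% formalin for 24 hours. You can snap-freeze them at picking, provided that fixation follows.
3. Rinse, dehydrate and clear the fixed pieces, and embed them in paraffin at 60°C.
4. Cut 7 µm sections onto conductive slides, dewax and rehydrate.
5. Steam them for 30 minutes in citraconic buffer near pH 3.
6. Move the slides directly into a desiccator, leaving out the customary exchange into water. Give one extra paraffin slide the exchange, to learn whether it matters for you.
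7. Spray all the slides, including the cryosections, with one batch of PNGase H+ (variant Dj), at 105 U/mL and 25 µL/min for 15 passes.
8. Incubate them in a humid chamber for two hours at 37°C, apply matrix and image.

I suggest changing the enzyme as well as the sections. In nodules, PNGase H+ with direct drying reveals more glycan compositions than PNGase F with the exchange, including about twice as many with core fucose. That gain belongs to the two changes together.

Count the glycans that lie on the tissue in each preparation, and see how well their signals stay within the peel and flesh. A frozen protocol adapted to fruit might do just as well. Unless your cryosections match the paraffin sections on both measures, fix and embed the ripening series.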